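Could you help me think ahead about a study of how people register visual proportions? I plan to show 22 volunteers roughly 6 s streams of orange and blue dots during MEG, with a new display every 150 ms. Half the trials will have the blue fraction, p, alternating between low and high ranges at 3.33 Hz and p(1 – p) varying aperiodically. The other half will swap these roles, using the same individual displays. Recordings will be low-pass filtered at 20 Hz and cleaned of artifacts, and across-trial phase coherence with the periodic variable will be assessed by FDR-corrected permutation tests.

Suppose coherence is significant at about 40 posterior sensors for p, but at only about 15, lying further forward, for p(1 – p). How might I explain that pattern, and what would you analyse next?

The likeliest explanation is that the brain automatically tracks both quantities, with a strong visual response to colour proportion and a weaker response to how evenly mixed the display is, possibly arising further forward in parietal cortex. I would next compare the two topographies directly, then estimate their sources and timing.

Your design supports this because both conditions contain the same displays, and only the tagged variable alternates consistently at 3.33 Hz. The other variable has no stable phase across trials, while the response to display onsets falls at 6.67 Hz. Both frequencies pass your filter comfortably.

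The counts of 40 and 15 sensors depend on signal strength and field spread, so they do not measure the amount of cortex involved. A within-participant permutation test on amplitude-normalised maps will show whether the spatial patterns really differ, and source reconstruction can test the anterior shift. For timing, use lagged regression on each variable's aperiodic trials, since phase at a single frequency leaves latency ambiguous by whole 300 ms cycles.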